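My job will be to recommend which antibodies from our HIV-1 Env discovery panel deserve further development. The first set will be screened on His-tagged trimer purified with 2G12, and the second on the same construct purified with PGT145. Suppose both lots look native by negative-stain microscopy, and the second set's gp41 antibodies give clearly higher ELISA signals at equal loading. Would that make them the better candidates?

I couldn't say so yet, because the antibody set and the purification column would have changed together. It's tempting to think that an apex column can't matter down at gp41, but columns can shift binding that far away, and microscopy misses it.

There is some thin evidence that PGT145-purified CZA97.012 trimer binds more of the gp41 antibody 3BC315. That gives me a reason to check, but no direction or correction factor for our candidates. Nor would a binding shift necessarily carry over to neutralization.

I need one small harvest split across both columns, with elution and size exclusion held the same. I'll titrate the leaders from both sets, alongside 2G12 and PGT145, in replicate wells with equal tag-captured trimer. If the advantage follows the preparation, I'll confirm it with a fresh harvest and surface plasmon resonance, and put it down to purification. If the second set wins on both preparations, its binding advantage is real. I'll recommend candidates only from a ranking made on one lot.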